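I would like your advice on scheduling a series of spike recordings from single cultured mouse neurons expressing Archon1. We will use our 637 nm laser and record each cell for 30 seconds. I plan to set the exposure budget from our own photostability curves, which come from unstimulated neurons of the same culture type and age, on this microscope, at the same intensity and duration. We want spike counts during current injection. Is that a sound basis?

Yes, use your curves. Photostability figures become unreliable guides when they are borrowed for different conditions. For example, behavior in laser-lit single cells has not been shown to predict wide-field slice recordings under a lamp or LED, where Archon1 traces can fall by several percent in a few seconds. Anyone making that move needs to measure drift afresh.

Your curves come from the same kind of cell, microscope, intensity and recording length as the experiment. They already are the direct measurement, and nothing is being extrapolated.

Read off the fraction of brightness left at 30 seconds, using the faster-fading cells as your planning case. If shot noise dominates, spike signal-to-noise scales roughly with the square root of brightness, so you can use that fraction to confirm that late spikes will clear your detection threshold. Set the laser to the usual power at the sample, keep the shutter closed between recordings, and detect spikes against a local baseline in your normal way. Book the series with the exposure budget you have.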